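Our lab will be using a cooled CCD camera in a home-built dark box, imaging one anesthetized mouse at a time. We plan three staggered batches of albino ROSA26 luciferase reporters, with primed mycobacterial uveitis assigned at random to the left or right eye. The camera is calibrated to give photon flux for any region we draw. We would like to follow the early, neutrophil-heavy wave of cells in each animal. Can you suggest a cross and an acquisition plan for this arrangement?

Cross your reporter to LysM-Cre (Lyz2-Cre) for all three batches. That matters more than any camera setting. The natural candidate, the neutrophil driver S100A8-Cre, does not produce dependable acute contrast between eyes in living albino mice with this disease. An occasional animal looks convincing, and an inflamed eye may glow once removed, but neither makes it a usable live reporter. Your box and staggered schedule leave the mice and the disease unchanged, so plan on the same problem.

Put controls in every batch. The eye not chosen by randomization stays uninjected, and some primed mice receive 1 µl of intravitreal PBS in place of the challenge. Those shams show how much asymmetry occurs without uveitis.

Time each batch from its own induction date, with sessions beforehand, two days after, seven days after and then once a week. Stagger the luciferin injections so that each mouse begins imaging ten minutes after its dose. Acquire three or four frames, each three minutes long.

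Draw regions over the two eyes and a patch of head fur. Divide both eye values by the fur value, then take the injected side minus the uninjected side, whichever is left or right. Judge that number against baseline and shams. This is a workable way to handle the strong, fluctuating background, with no demonstrated advantage over other corrections. Applying it to S100A8-Cre does not repair that line.

Look for a modest maximum at about day 2. By around week five the contrast will have faded, although low-grade disease continues.

Finally, describe the result as relative myeloid light. One unproven explanation for the S100A8-Cre failure is that activated neutrophils damage luciferase, in which case monocytes and macrophages could supply much of your signal. Masking by glowing skin is another possibility. In either case, reserve extra mice for Ly6G flow cytometry to obtain the neutrophil proportion, and run the live series with LysM-Cre.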